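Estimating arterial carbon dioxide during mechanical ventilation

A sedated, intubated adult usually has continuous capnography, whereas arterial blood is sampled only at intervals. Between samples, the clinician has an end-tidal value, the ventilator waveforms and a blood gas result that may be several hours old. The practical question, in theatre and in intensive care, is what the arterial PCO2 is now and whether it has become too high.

Hold the breath at end-inspiration for 10 seconds, then read PCO2 at the end of the first exhalation, allowing it 4 seconds. Do this only in a haemodynamically stable, passive patient who can tolerate the pause. Set the expiration beforehand with 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2, keeping inspired oxygen constant. Confirm a plateau without breathing efforts, then resume the previous ventilation.

Ordinary end-tidal values fall short by roughly 6 mm Hg under anaesthesia and about twice that in acute respiratory distress syndrome (ARDS). Adding a constant can miss hypercapnia, which widens the gap.

The gap does not behave as fixed dead-space dilution. Even in non-severe ARDS, the manoeuvre closes it on average, probably through gas mixing, reopening of collapsed units and fuller emptying. Add nothing to the result: expect it to lie 1–2 mm Hg above arterial, with limits of about ±6.5 around that bias.

Evidence is limited, so check against blood where possible. The method is unvalidated in severe ARDS, hypocapnia, instability and brain injury, and tight control still requires blood gases.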